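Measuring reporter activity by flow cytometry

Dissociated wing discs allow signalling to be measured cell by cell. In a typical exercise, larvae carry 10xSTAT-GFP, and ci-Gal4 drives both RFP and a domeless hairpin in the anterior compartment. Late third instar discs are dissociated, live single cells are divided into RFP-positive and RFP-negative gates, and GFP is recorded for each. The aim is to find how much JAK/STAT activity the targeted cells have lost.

The RFP-negative gate looks like a convenient baseline, but its GFP accumulated while those cells lay beside the knockdown. JAK/STAT restricts expression of its own secreted ligand, Unpaired. Cells depleted of Domeless or Stat92E therefore make extra ligand that they cannot answer. Their posterior neighbours respond, sometimes strongly enough to change fate. Dividing one gate by the other hides this rise and exaggerates the knockdown.

1. Dissociate stage-matched discs carrying the driver, RFP, reporter and a neutral hairpin, and run them at identical settings.
2. Subtract autofluorescence from each gate's mean GFP.
3. Divide each experimental gate by the same gate from the control discs.

Expect a ratio below one in RFP-positive cells and above one in RFP-negative cells. The size and range of the rise are not established, and pooling cells may dilute it, so image some intact discs too.

If the experiment requires undisturbed neighbours, use dominant-negative Domeless, which lacks the intracellular domain. It traps Unpaired and inhibits without a comparable effect next door, although its block may be milder.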